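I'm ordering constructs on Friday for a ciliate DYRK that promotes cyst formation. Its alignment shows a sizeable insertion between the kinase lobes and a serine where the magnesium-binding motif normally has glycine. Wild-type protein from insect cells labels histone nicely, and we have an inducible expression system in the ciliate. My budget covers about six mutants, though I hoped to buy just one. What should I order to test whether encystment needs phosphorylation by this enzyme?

Most people would order the β3 lysine-to-alanine mutant and call it dead once it blocked encystment. With your alignment, that is unsafe. A divergent DYRK can retain around half its activity after this change and still act as a strong dominant negative. Far less active mutants may do nothing in cells, since expression and partner binding can also matter.

Spend the budget on a panel. Order the lysine mutant, an activation-loop tyrosine-to-phenylalanine mutant, a catalytic-aspartate mutant and a change at any atypical loop residue. Use the last two for serine-to-glycine and serine-to-alanine, because restoring the consensus may itself cripple the enzyme.

Find a linear reaction time on histone, then assay equal amounts of everything beside a mock purification. Quantify one unsaturated exposure, with enough repeats to distinguish half from full activity. Percentage activity is 100 × (mutant − mock) / (wild type − mock). Your control should be a stable protein near zero.

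In the ciliate, compare encystment with transgene RNA, total transcript and protein. The warning comes from a single enzyme, so your lysine mutant may yet pass.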